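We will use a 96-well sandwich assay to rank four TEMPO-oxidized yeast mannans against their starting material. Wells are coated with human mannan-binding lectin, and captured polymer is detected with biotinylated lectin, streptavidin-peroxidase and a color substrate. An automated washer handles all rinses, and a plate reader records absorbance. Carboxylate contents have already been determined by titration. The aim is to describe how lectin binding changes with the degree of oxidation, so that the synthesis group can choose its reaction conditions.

**Rationale.** Calcium concentration will be an experimental factor. A ranking made only at the customary 5 mM could understate how well the oxidized polymers bind relative to the starting material. Concentrations of 30 mM and above can recover a portion of the missing signal, although a gap is expected to persist. A huge molar excess of calcium over carboxylate gives no protection, since local ion association, screening and conformational effects require no bulk depletion. The supporting evidence is narrow and comes from beads, so these plates will establish the effect's size for our format.

**Layout.** Each polymer will be tested with 5, 30 and 100 mM CaCl₂ in 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4. The sample diluent, washer reservoir and detection reagent diluents will all match the assigned level. Every plate will carry the starting material. Twofold series will begin at 100 ng/mL and run well past 3 ng/mL until absorbance is below saturation.

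**Controls.** Blanks will be subtracted separately for each buffer. Wells containing more EDTA than calcium must show no binding. An additional condition, 5 mM calcium with 75 mM added NaCl, will match the ionic strength of the 30 mM buffer. Equivalent recovery there will suggest general charge screening.

**Primary analysis.** We will interpolate the concentrations that give one common, unsaturated, corrected absorbance and calculate R = C(oxidized) / C(native). A drop in R without movement of the native curve will be read as buffer dependence. Polymers will be ranked at the lowest calcium level where their ratios have leveled off, with further levels run as required. Ratios at all levels will be tabulated against carboxylate content.

**Interpretation.** The plateau gap represents loss that calcium cannot restore. It reflects capture and detection together and will not be called an affinity per residue. Fragmentation will be proposed only if size-exclusion chromatography with light scattering supports it. Any physiological claim will require data near 1.2 mM free calcium.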